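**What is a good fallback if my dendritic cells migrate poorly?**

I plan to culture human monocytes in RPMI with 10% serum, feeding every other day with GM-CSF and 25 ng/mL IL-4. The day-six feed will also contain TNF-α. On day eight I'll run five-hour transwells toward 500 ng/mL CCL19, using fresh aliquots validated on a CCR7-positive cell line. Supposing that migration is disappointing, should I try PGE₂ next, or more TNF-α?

**Best answer**

People usually suspect inactive chemokine first, but your validated aliquots take care of that.

Look at your last feed, which repeats the recipe for making immature cells while asking them to mature. A factor can be essential early in a protocol and inhibitory later. The resulting weak response looks just like insufficient stimulation, so people push harder against a block they are supplying themselves.

In your culture, IL-4 supplies the block. It begins suppressing TNF-α-induced CCR7 within eight hours and can cost you nearly half your migration, as well as some T cell stimulation. If PGE₂ then helped, you might decide that your cells require it without ever having tested TNF-α unopposed.

Try washing out IL-4 before either of your options, ideally in the first run. Merely omitting it from the feed leaves too much behind, as even 1 ng/mL reduces CCR7. Harvest everything on day six, floating cells too, pellet, and wash two or three times in a full tube of cytokine-free RPMI. Replate for 48 hours in fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α.

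Donors vary, so initially keep a matched portion with IL-4 and an immature control. Subtract a separate medium-only background for each, because IL-4 can raise it. Consider a stronger stimulus only if the cells matured without IL-4 still migrate too poorly.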